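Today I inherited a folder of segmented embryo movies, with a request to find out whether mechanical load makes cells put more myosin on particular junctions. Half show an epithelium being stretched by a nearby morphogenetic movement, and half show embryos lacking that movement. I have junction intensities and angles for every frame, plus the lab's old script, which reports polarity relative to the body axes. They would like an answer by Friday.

What would that script report if stretching only swivelled the bright junctions towards its axis? It would show more polarity, and I would wrongly call that recruitment. I need a number that stays put when a cell turns.

I can get one by fitting each cell's intensities to m + a·cos2θ + b·sin2θ, counting θ from the anteroposterior axis, and keeping A = √(a² + b²). I must do that before any averaging, or scattered orientations will masquerade as weak polarity.

Once I have matched the movies by extension onset and checked dosage and imaging, I will compare A and dA/dt between the sets of embryos. Dim cells will have inflated amplitudes, so I also need a within-cell shuffle for each condition.

Direction gets its own plot, using |δ| from δ = ½·atan2(−b, −a). A gap that emerges only in A·cos2δ would suggest swivelling.

The literature is divided, so I should test that explanation here before believing it. Even if the amplitudes agree, Friday's answer needs confidence intervals, because a small response to load could be hiding.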